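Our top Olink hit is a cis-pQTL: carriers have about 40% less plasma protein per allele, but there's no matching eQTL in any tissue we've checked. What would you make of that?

My first suspicion is an epitope effect, where a missense variant weakens antibody binding. A 40% drop per allele is close to what you'd expect if that allele's product were barely detected.

Check whether the lead variant or its close proxies alter the coding sequence, then measure some samples of each genotype by targeted mass spectrometry, using peptides away from the variant. An immunoassay against different epitopes is cheaper, and existing SomaScan data offer a free first look, though aptamers can share the artefact.

If the reduction holds, impaired secretion or faster clearance would fit unchanged RNA. Express both alleles and compare lysate with medium to test secretion. With no coding candidate, look at splice QTLs and then eQTLs in the producing cell type, which bulk tissue can miss.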